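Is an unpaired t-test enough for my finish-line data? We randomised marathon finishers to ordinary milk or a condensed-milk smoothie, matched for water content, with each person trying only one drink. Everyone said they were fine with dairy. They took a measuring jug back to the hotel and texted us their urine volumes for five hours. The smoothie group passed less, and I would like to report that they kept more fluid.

Your jugs miss a loss that randomisation cannot balance, because the drink itself may cause it. After a marathon, concentrated milk can escape absorption even in habitual dairy drinkers, adding enough stool water to overturn your result.

Ask everyone about bowel movements, present retention as a ceiling, and state that extra stool water averaging your urine difference would erase it. No dependable correction exists. Next time, supply collection pots and scales, subtract 75–90% of stool mass along with other losses, and compare groups, entering zero stool for anyone who passed none.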